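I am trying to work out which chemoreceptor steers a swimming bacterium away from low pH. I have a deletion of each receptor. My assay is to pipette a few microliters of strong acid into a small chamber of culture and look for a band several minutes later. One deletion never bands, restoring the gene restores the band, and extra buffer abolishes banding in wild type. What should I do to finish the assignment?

Results like yours arise as a drop of acid spreads, creating a gradient while potentially lowering the whole chamber's pH. A bandless mutant may therefore still sense gradients. Rescue cannot separate these effects, and buffer removes both.

Check the mixed pH. Then supply 25–100 mM HCl continuously through a microinjection needle, near 0.4 picoliters per minute into 270 µl, so the background holds steady. Record just before insertion and for 10–30 seconds afterward, counting swimmers near the tip. Test double deletions too, because redundancy hides sensors. Until then, claim only a requirement for banding after bulk acid addition.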